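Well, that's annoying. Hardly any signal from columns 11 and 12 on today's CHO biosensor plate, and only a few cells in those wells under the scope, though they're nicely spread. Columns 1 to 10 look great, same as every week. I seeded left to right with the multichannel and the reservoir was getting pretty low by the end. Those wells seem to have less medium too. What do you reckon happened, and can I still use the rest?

Most likely the tips drew air as the reservoir ran low, so columns 11 and 12 got less suspension and fewer cells. That explains the low volume too, and the good spreading suggests the cells and surface are fine.

Yes, use columns 1 to 10. Just check that 9 and 10 match the earlier columns for volume and baseline signal. Exclude 11 and 12 as a seeding error, and if they held your only controls, repeat the comparisons that depend on them.

Next time, make about 20% extra suspension, or at least 2 mL spare, and use a V-bottomed reservoir. Remix every few columns and glance at the tips for even filling. Spreading controls across the plate also means one short column can't cost you the experiment.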